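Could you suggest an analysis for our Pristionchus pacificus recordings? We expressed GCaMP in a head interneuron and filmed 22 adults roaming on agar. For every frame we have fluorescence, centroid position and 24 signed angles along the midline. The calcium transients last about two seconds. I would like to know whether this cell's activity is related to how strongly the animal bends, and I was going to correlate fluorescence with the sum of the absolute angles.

Split the bending into undulation and turning first. In C. elegans, one tends to grow as the other shrinks, so your sum could stay level through a real change in gait. Signed averages and phase tests can miss it too, if it favors no side or phase.

Run principal component analysis on pooled wild-type postures, including runs and turns. Call the first two components, or eigenworms, e₁ and e₂. For each angle vector θ, reconstruct the undulation as u = (θ·e₁)e₁ + (θ·e₂)e₂ and treat everything left, r = θ − u, as turning. Sum across segments to get U = Σ|uᵢ| and T = Σ|rᵢ|.

Keep only forward crawling, since reversals and pauses can have their own calcium signals. Average U, T and your original sum around calcium peaks, starting with two-second comparison windows. Do this even if the overall correlations are negligible. Opposite changes in U and T indicate a shift in the kind of bending.

The neural evidence comes from one C. elegans neuron, so check that u forms travelling waves and T rises with path curvature in your species. Confirm any effect across animals, against time-shifted traces and with a calcium-insensitive fluorophore.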